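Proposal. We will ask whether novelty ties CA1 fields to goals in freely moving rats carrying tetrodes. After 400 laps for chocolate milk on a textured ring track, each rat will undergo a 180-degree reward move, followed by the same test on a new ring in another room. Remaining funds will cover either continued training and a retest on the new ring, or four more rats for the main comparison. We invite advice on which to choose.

Review. The manipulation changes two things at once: how well the subject knows its surroundings, and how many surroundings it has known. Lessons from an earlier setting may persist long after a later one stops being strange, and a larger sample only estimates the combined effect more precisely.

Here the new ring is always ring number two, so any carried-over preference for goal coding would inflate the apparent effect of novelty.

In head-fixed mice, a second tactile belt can produce mostly goal-referenced fields that outlast matched training. The evidence is slight, results vary between laboratories, and for freely moving rats it is only a suspicion. The retest would check it, and I would fund that.

Finish each baseline before the rat enters the other room, and counterbalance the starting ring. After the first-exposure test, hold the reward fixed until the second ring also has 400 laps, then move it again. Reserve some rats for repeated tests on their original ring, to gauge time and reward-move effects. Report the three stages separately for each rat, and attribute to novelty only the part of the increase that recedes with training.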